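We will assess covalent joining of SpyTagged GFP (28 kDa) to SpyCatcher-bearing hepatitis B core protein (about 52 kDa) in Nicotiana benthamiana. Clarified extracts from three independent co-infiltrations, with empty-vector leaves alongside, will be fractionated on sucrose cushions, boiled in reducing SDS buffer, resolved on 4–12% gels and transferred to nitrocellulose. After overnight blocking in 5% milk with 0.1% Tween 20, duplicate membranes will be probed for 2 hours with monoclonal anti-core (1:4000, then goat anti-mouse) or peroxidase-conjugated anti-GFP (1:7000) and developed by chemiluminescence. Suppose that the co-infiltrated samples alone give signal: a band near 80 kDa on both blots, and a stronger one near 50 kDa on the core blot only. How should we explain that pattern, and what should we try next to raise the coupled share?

Let's add the masses first: 52 plus 28 gives 80 kDa. A band there that carries both epitopes and survives boiling in reducing SDS fits the covalent conjugate. The core-only band near 50 kDa fits uncoupled core.

Could either be a cross-reaction? Rubisco's abundant large subunit runs near 50 kDa, but our empty-vector leaves contain it too, along with Agrobacterium and infiltration-induced proteins, and they are blank. Particle expression could change which host proteins enter the cushion, but we would need one impostor recognised by both antibodies at exactly the conjugate's size, or another that appears only with our constructs at the core's size. Both are unlikely.

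We should also ask whether band strength compares fairly. The larger conjugate may transfer less well, and GFP could partly hinder antibody binding, although denaturation limits that. These effects could shift a close ratio, so we cannot quote an exact percentage, but they are unlikely to reverse a clear difference. We should compare bands only within the core blot.

Our reading is therefore successful but partial coupling, with most core probably still unmodified. To raise the coupled share, we should first increase SpyTagged GFP relative to core, for example with GFP-to-core Agrobacterium ratios of 1:1, 3:1 and 5:1 at constant total density. We should blot the unfractionated extract too, because free GFP stays above the cushion and its absence from particle fractions does not prove it ran out. If plenty remains and coupling plateaus, we should check tag integrity and try a longer linker to ease crowding.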